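This guidance is for formulating a recombinant protein with aluminum hydroxide (alum), especially as the benchmark for another adjuvant. The usual approach of keeping whichever buffer gives nearly complete adsorption can understate alum's potency and flatter the competitor if that buffer is low in salt. In mice immunized intramuscularly with influenza hemagglutinin stem protein, alum in NaCl-free Tris–sucrose gives lower antibody titers and weaker protection than it does with 140 mM NaCl, although both versions adsorb over 90% of the antigen. Without salt, even about ten times an otherwise protective antigen dose can fall short.

In this system, salt content accounts for the difference, rather than pH or the fraction adsorbed. How salt acts is unknown. It may help by aggregating the alum particles, or simply by making a strongly hypotonic injection nearly isotonic. Adding NaCl covers either possibility.

For this kind of antigen, formulate alum in 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, allowing for dilution by the adjuvant stock. An alternative is PBS containing 1 mM KH2PO4, 3 mM Na2HPO4 and 155 mM NaCl at pH 7.4. Measure adsorption in the final buffer, but do not reject a formulation merely for binding 70–80% of the antigen. The stem protein binds at that level in PBS and still raises higher titers in mice than it does in NaCl-free buffer.

Check potency by immune response. One way to compare formulations is to give mice 0.1, 1 or 10 µg of antigen with a fixed 50 µg of adjuvant in 100 µl intramuscularly, twice, three weeks apart.

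The benefit of salt holds for the stem protein on aluminum hydroxide gel (Alhydrogel) in female BALB/c mice. For other antigens, strains or species, include a saline formulation as a cheap precaution. Before a costly change to an established low-salt formulation, compare it with and without 140 mM NaCl in about eight mice per arm at a limiting antigen dose. Hold Tris, pH and aluminum fixed, and measure adsorption and IgG.

Keeping the low-salt buffer is right when salt does not raise titers in that comparison. Otherwise, default to Tris–sucrose with 140 mM NaCl for the alum benchmark.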